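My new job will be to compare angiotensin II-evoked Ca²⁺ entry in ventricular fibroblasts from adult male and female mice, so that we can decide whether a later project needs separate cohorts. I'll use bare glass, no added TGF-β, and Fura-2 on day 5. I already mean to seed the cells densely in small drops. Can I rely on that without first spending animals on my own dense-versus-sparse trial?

Yes, I can. My cells, surface, agonist and recording day are the ones for which dense growth is known to give measurable entry. Spreading the cells out would make outlining easier, but I'd get myofibroblast-like cultures with reduced release and no entry to compare. Two sets of flat traces would tell me nothing about sex.

So I need to stay above roughly 300 cells/mm². Each heart's non-myocytes get 24 hours in a flask, and then I'll trypsinize, wash and count them. Every dry coverslip gets 10,000 cells in 10 µL, held to about 6 mm across, which works out near 350 cells/mm² if they all stick. They'll sit in the humidified incubator for 1–2 hours before I add 1–2 mL of medium.

What could still fool me is unequal crowding. If one sex yields more cells and I just divide each harvest evenly, a density difference could look like a sex difference. I'll bring every suspension to 1,000 cells/µL, stay clear of thin edges, match fields by nuclei per area, and go straight to the male-female comparison.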